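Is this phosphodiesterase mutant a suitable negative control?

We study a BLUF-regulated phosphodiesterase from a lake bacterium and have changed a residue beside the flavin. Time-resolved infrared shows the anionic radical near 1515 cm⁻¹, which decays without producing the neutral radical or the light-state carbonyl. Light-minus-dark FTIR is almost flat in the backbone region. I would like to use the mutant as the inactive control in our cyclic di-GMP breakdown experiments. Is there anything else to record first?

The customary reading is that the pulsed spectrum shows a blocked photocycle and FTIR confirms it. However, a working enzyme can give both results. A yield too small to see after a flash can build up under a lamp if the signaling state lasts seconds. Meanwhile, molecules already in the active conformation in darkness subtract out of the FTIR. Your control could have nearly wild-type efficiency.

Test it alongside wild type:

1. Take visible spectra in darkness and during prolonged illumination. A flavin red shift of even a few nanometers hints at function.
2. Whatever you see, measure hydrolysis under continuous light, for example by quenching timed aliquots for HPLC. This is the deciding experiment.
3. Repeat in darkness and compare absolute rates. A raised baseline suggests a pre-activated population.
4. Vary substrate, fit v = kcat[E][S]/(KM + [S]), and report kcat, KM and their ratio.

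Evidence for such hidden activity is thin and comes from a different enzyme, so your mutant may really be dead. Use it as a control only once the assay says so.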